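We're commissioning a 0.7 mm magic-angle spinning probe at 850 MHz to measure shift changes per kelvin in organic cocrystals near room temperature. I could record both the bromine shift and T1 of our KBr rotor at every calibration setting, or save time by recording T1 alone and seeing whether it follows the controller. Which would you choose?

Record both. In a 1.3 mm probe at 700 MHz, they can disagree by about 10 K, and T1 can follow the controller while spanning half again as much as the shift. Results differ between labs, so for your probe this is a risk to check.

Anchor the shift independently of T1, then compare absolute temperatures and spans separately. If a mismatch survives checking references and fits, run neat methanol under identical conditions, provisionally use the span it supports, and disclose the mismatch. If no two agree, report your slopes as a range.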